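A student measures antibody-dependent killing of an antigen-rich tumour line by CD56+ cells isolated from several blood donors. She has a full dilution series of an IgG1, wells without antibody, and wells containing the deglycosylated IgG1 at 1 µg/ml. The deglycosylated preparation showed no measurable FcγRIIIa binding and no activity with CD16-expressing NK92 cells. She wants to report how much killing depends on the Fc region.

Titrate the deglycosylated IgG1 as a weakened antibody, and use effectors plus targets without antibody as the baseline.

**1. Why are her two negative tests insufficient?**

Primary CD56+ cells can respond to far less antibody than NK92 cells need. With them, a deglycosylated antibody may show a curve shifted roughly 200-fold rightward, reaching about 40% of the parent's lysis by 1 µg/ml. Subtracting that signal could erase much of the Fc-dependent killing. These sizes rest on narrow evidence, so she must measure her own.

**2. What should she run and calculate?**

She should test both preparations within each donor in tenfold steps from 0.0001 to 1,000 ng/ml. Specific lysis is 100 × (sample − spontaneous release)/(maximum − spontaneous release). She then subtracts antibody-free lysis and fits four-parameter logistic curves. For a curve without a plateau, she reports top-dose lysis and the concentration shift at equal lysis.

**3. When may she call the control silent?**

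She may do so only at concentrations where it matches baseline with her own effectors. F(ab')2 fragments or CD16 blockade can test whether any excess killing requires Fc engagement.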